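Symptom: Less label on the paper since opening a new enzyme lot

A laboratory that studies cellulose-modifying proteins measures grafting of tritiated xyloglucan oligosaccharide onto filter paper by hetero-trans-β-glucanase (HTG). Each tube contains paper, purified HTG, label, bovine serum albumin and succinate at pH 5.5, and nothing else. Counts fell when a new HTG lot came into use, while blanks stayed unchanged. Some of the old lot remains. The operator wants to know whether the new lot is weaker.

**Diagnosis:** Running at pH 5.5 causes trouble when the aim is to detect bacterial expansin through its stimulation of HTG. That stimulation is negligible at the enzyme's optimum and much clearer at pH 4.5. These tubes contain no expansin, however, and the quantity wanted is HTG's own activity. Its optimum is the right condition, so keep pH 5.5.

**Action:**

1. Assay several dilutions of both lots side by side in triplicate, using the same paper, label and buffer. Include inactive-enzyme blanks.
2. Keep albumin at 0.33 mg/ml, since it appears to limit immobilisation of HTG on the paper.
3. Incubate for 24 hours at 22°C, stop with formic acid, and wash and count all samples together.
4. Subtract the blanks. Using only the range where counts are proportional to enzyme, divide the new lot's slope by the old lot's slope.

**Interpretation:** A ratio reproducibly below one means the new lot is weaker, so increase its volume accordingly or replace it. If both lots now read low, check the shared reagents.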